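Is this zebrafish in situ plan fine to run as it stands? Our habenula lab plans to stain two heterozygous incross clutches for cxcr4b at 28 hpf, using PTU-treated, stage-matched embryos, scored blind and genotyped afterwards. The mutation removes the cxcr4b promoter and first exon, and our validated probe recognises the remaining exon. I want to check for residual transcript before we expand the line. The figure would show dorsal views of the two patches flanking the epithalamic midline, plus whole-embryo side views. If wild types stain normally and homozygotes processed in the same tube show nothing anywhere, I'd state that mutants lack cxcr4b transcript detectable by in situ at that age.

What could make a mutant look blank while it still holds transcript? The probe might target deleted sequence. Here it recognises the remaining exon, so it should also detect RNA from an alternative start site. Could the staining simply fail? Wild types in the same tube control for that, and blind scoring before genotyping limits bias.

Could the embryos supply transcript from another source? Their heterozygous mothers may deposit cxcr4b RNA in the egg. I expect little of that to remain at 28 hpf. Any that did would add signal, so it could not create a false blank. Increased expression of a related gene could not create one either.

What about the cells themselves? Cxcr4b guides migration, so expressing cells may end up in the wrong place as the mutant develops. The lateral line primordium can stall, and germ cells can scatter. An empty patch beside the epithalamic midline might likewise reflect missing, displaced or delayed cells. Does that undermine this claim? I don't think so. The criterion is no signal anywhere, and the side views cover the whole embryo. A stalled primordium or stray germ cells should still stain if they contain the RNA.

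Is 28 hpf too early? The epithalamic patches may be small and sensitive to stage. But the embryos are stage-matched, and the primordium provides a strong independent site of expression. PTU keeps pigment from hiding weak staining, and all genotypes receive it.

Does the wording reach beyond the evidence? No. It is limited to one method and one age. It does not claim that every RNA molecule is gone or that the habenula develops normally. A blank is also what I would expect after removing the promoter.

I am confident the plan is sound. Run it as it stands, and make the proposed statement if you get that result.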